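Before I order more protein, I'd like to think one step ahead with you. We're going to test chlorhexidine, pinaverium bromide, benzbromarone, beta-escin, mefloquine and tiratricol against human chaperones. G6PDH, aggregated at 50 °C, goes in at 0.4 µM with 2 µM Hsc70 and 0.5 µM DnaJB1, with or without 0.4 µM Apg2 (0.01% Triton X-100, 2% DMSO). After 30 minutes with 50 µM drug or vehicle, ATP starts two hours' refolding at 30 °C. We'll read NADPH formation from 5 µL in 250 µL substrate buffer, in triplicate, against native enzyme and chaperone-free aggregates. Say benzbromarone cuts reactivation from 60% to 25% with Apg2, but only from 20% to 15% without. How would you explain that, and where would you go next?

I'll follow G6PDH from aggregate to extracted chain, active enzyme and finally NADPH. Benzbromarone could act at the end by inhibiting the reporter, but the roughly fiftyfold dilution leaves only about 1 µM. Also, either carryover inhibition or earlier inactivation should remove a similar fraction in both arms, whereas 42% of activity survives with Apg2 and 75% without. A shared reporter effect could explain about a quarter lost, but hardly the rest.

Some activity may also bypass the chaperones altogether, making the weaker arm look resistant. Chaperone-free aggregates would have to give about 13% for the two proportional losses to become equal. That is high for well-aggregated enzyme, and your control will show it.

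Further upstream, the drug could affect Hsc70 or DnaJB1 at a step that becomes limiting only when Apg2 speeds nucleotide exchange. That is plausible enough that I wouldn't yet name the binding target.

My reading is that benzbromarone preferentially inhibits Apg2-dependent reactivation: Apg2's contribution falls from 40 points to 10, while basal activity changes little. Interference with Apg2 or its cooperation with Hsc70 is the leading explanation. I would next run dose responses and time courses at several Apg2 concentrations, including native G6PDH incubated with drug. Then I'd measure Apg2-stimulated nucleotide release from Hsc70 and drug binding to each chaperone separately. Binding to Apg2 with loss of stimulated exchange, while basal exchange is spared, would make a strong case, so I would prioritise Apg2 and Hsc70 in the order.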